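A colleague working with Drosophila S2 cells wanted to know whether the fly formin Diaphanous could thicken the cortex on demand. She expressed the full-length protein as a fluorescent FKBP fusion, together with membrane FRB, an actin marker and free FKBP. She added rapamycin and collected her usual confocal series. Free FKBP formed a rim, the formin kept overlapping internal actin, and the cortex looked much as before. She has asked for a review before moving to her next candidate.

Diaphanous has not yet been tested at the membrane. The FKBP rim shows that the drug and anchor work, while the formin's position suggests that filaments are keeping it from diffusing there.

She should loosen that hold by treating with 1 µM rapamycin plus 500 nM latrunculin A, taking a frame every minute. The cue to wash is the appearance of small actin nodes together with a formin rim, expected at about 15–20 minutes. Three washes in three minutes, using culture-temperature medium with 1 µM rapamycin, will remove latrunculin while keeping the formin anchored. She must record immediately to catch regrowth, then follow it for tens of minutes.

A parallel dish should receive identical handling without rapamycin. In both, she should track mean actin and formin signals in the outer 1 µm and the cytoplasm, separately and as a ratio.

These settings come from limited experience with DAAM1, so she should confirm that fly actin disassembles and recovers. If the formin stays inside after disassembly, something else may hold it. Any cortical gain would reflect assembly during recovery.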